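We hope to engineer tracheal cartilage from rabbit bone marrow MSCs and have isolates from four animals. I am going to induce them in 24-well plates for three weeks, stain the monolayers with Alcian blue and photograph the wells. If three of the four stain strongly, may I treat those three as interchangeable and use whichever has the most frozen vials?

Calling them interchangeable could commit you to a poor cartilage former. Among equine cord MSCs, comparably blue monolayers come from sources that build abundant or little matrix in 3D. Whether rabbit marrow behaves likewise is unsettled, so treat your blue as unconfirmed evidence.

Note under the microscope whether the dye is inside or outside the cells. Then grow the isolates in collagen sponges for 28 days, with and without 50 ng/ml BMP-2 plus 10 ng/ml TGF-β1. Make your tracheal grafts from the isolate whose sponges show the most safranin O staining and type II collagen.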